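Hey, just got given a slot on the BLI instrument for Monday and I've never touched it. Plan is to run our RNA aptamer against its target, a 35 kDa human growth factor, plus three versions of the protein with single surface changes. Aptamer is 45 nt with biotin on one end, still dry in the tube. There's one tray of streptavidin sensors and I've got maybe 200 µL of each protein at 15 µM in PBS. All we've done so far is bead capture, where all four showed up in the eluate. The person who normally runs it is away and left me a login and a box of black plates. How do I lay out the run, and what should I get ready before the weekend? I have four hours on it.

Immobilise the aptamer and titrate the proteins, wild type first. Before the weekend, test your login, save a method, check the plates fit, and freeze the aptamer at 100 µM. Make RNase-free selection buffer, including any magnesium, with 0.02% Tween and 0.1% BSA.

On Monday, refold the aptamer before adding BSA, and soak sensors for ten minutes. Assuming an Octet, use 200 µL per well, 25 °C and 1,000 rpm. Run a 60-second baseline, load 25 nM aptamer to roughly 0.3 nm, then allow 120 seconds for baseline, 300 for association and 600 for dissociation.

Try six threefold dilutions from 500 nM, plus references for buffer alone and top-concentration protein without aptamer. Use fresh sensors for each protein, budgeting 30 minutes each, then repeat with adjusted ranges. If protein binds bare sensors, raise the salt.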